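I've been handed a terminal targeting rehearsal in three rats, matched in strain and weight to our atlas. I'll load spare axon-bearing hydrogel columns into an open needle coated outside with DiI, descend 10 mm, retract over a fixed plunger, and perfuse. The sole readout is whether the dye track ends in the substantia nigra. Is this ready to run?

Atlas mismatch would normally be my first worry, but these animals are the right strain and size.

I do notice that a delicate graft is going down in an unsealed needle. Brain may push into the opening and shorten the column against the plunger, and nothing here prevents it. That would mislead me if I were judging axon length, or using the position of the cell bodies to mark the target.

My marker, however, is the dye left by the outside of the steel. The frame determines where that goes, whatever happens to the column inside. A crushed graft and a perfect one will give the same answer about these coordinates, and neither has to function afterwards.

The plan can go ahead unchanged. I'll level the skull, zero on bregma, make the insertions, and compare the deepest point of each dye track with the atlas.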